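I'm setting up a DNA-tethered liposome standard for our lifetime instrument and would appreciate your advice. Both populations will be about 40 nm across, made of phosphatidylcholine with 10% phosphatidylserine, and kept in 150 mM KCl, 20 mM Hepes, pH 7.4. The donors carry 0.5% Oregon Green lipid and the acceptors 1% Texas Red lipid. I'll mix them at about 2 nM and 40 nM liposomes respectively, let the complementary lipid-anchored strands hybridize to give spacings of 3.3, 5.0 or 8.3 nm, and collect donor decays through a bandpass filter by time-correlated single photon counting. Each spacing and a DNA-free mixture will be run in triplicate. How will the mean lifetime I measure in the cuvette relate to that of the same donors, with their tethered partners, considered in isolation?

Energy transfer shortens the Oregon Green lifetime only when Texas Red is within about 10 nm, because the rate falls with the sixth power of distance and the Förster radius is roughly 5 to 6 nm. Your tethers hold acceptor membranes within that range. Free liposomes can contribute only if they happen to be equally close during the roughly 4 ns excited state, in which time they diffuse less than a nanometre.

With a 20-fold acceptor excess, it is worth estimating how often that happens. At 40 nM there are about 24 liposomes per cubic micrometre, giving a typical spacing of roughly 350 nm. A surface gap below 10 nm requires a centre separation of 40 to 50 nm, and that shell has a volume of about 0.00026 cubic micrometres. Only around 0.6% of donor liposomes will therefore have a chance neighbour in range, and only the few dyes facing it will be quenched. The effect on the mean lifetime is far below 1%.

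A larger effect would require the liposomes to stick together. Both populations are negatively charged, their phosphatidylcholine surfaces are strongly hydrated, and your buffer has no divalent cations to bridge phosphatidylserine, so they should stay dispersed in 150 mM KCl. The free acceptors will absorb some donor emission, but that reduces the count rate without changing the decay, and the bandpass filter excludes their fluorescence.

The mean lifetime in the cuvette will therefore be essentially the same as that of the donors with their tethered partners in isolation, with no correction needed for the free acceptors. Expect the shortest lifetime at 3.3 nm, an intermediate one at 5.0 nm and the longest of the three at 8.3 nm, with the DNA-free mixture matching unquenched donors.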